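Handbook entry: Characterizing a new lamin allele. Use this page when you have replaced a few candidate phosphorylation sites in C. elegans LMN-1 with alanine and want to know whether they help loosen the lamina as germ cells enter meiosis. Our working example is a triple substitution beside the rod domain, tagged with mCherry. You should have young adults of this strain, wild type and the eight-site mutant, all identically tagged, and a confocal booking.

Lamin images at meiotic entry reflect two effects of phosphorylation: the protein becomes extractable, and some moves inward. A partial mutant can keep the first and lose the second, so extraction alone can miss it.

1. Leave some gonads of every genotype unextracted. They supply a main readout.
2. Image single equatorial planes with the interior above background, because projections blend the compartments.
3. From mean intensities, calculate Q = (rim − background)/(interior − background) for mitotic and crescent-shaped transition-zone nuclei.
4. Calculate D = mean transition-zone Q/mean mitotic Q per gonad. Normal redistribution puts D below 1.
5. Compare D between genotypes, with gonads as replicates. Evidence is too limited for a cutoff, so size the experiment from pilot variance.
6. Give the other gonads five minutes in 0.5% Triton X-100 in PBS and ten in 2% formaldehyde. Wash and image within a day.
7. Express meiotic rim signal as a percentage of mitotic. Loss in wild type and retention in the eight-site control validate the extraction.
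8. If D approaches 1 despite normal extraction, conclude that the sites contribute, probably alongside others.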